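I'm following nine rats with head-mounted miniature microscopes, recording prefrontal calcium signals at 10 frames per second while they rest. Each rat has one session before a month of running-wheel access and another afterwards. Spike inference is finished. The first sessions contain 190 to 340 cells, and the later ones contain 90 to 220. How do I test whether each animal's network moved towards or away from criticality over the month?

Using each rat as its own control won't protect you from the drop in cell yield. When spikes from a fixed group of cells are pooled into slow frames, even multistep regression underestimates the branching parameter m. Fewer cells later could mimic a retreat from criticality.

Start by mapping that dependence in every stationary session. Draw random cell subsets repeatedly at several sizes and sum each subset's spikes into A(t). Obtain slopes r_k by regressing A(t+k) on A(t), and fit r_k = b·m^k, keeping one lag range several decay times long.

With sessions anonymised, select a single count at which m has stopped climbing. Something from 125 upward is a starting guess, based on just one model. Average over draws at that count, then take each rat's paired difference. Set aside and report rats with a session below it. Trimming everyone to 90 is a weak substitute, because the bias varies with the true m.

This safeguard is untested, so see whether the change persists at higher and lower common counts.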